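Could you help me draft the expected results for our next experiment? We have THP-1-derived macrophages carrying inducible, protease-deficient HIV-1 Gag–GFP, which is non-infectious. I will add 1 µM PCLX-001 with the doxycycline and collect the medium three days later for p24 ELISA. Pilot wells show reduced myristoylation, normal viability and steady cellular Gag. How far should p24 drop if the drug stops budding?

Expect p24 to rise, perhaps threefold, even as particles become undetectable. Unassembled Gag apparently escapes in soluble form, and the ELISA counts it. That size rests on limited evidence, so measure both quantities.

Clear the medium at 3,000 g for 10 minutes and save an aliquot for "total supernatant p24". Spin the rest through 20% sucrose at about 120,000 g for one hour at 4°C, then blot equal pellet proportions for Gag. Divide each readout by vehicle. Judge budding by the pellet, because the ELISA can move the opposite way.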